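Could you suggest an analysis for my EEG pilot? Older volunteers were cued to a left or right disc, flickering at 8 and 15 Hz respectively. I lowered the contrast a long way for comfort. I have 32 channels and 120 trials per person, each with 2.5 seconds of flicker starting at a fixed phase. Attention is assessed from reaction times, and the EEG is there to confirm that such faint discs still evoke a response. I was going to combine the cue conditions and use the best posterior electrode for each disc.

Your plan suits your question. I would advise differently if you wanted the EEG to measure attention. The attended-minus-unattended difference can appear on the same side as a disc while its response is largest on the opposite side. The best electrode can then miss the effect even with cues combined, and you would need a cluster-based permutation test over all channels. But your attention measure is behavioural, and the EEG only has to establish that a response is present. The peak is the right place for that.

Start by excluding trials with artefacts or broken fixation. Keep the period from 0.5 to 2.5 seconds, which avoids the onset transient and contains 16 cycles of one tag and 30 of the other. Detrend each segment and take its Fourier transform.

Divide each volunteer's trials at random into two halves, balancing the cues. Within each half, average the complex coefficients over trials and square the magnitude, giving |mean(F)|² at every channel and frequency.

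Let the first half choose the strongest posterior electrode for each disc, and measure the response there in the second half. This separation matters with faint stimuli, because the largest of several noisy values can look convincing by chance.

At that electrode, divide power at the tag by the average power in the three bins below and the three above. If the background is roughly flat, this ratio under noise approximately follows an F distribution with 2 and 12 degrees of freedom. Test each disc at .025 to allow for the two tags. Inspect the spectrum around 8 Hz as well, since spontaneous alpha can make that background uneven.

Finally, show the spectra and report how many volunteers have a detectable response to each disc. Narrow peaks at both frequencies give you the confirmation you want.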